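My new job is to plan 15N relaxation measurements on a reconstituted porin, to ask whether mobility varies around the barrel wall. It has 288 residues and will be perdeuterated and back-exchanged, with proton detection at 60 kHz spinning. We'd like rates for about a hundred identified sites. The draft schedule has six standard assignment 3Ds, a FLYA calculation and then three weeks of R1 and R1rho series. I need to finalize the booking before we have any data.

Going from six spectra straight into relaxation is the normal routine, but it could leave me with many decay curves that I can't attach to residues. On barrels this long, FLYA can confidently assign just a quarter of the sequence from those spectra, even when they are beautifully resolved. That would be about 70 sites, short of our hundred before I discard any peaks that can't be fitted.

So the assignment block has to grow. I'll add both (H)N(CO)(CA)NH and (H)N(CA)(CO)NH, though the 4D CO/CA pair would be a reasonable alternative. Roughly doubling coverage would give me around 140 sites to choose from. These estimates come from a different barrel, so I'll count our own assignments before fixing the list of sites.

I won't sacrifice more relaxation time for a ninth or tenth assignment spectrum, as all further spectra together may add only 5–10% of the chain.

I'll book eight assignment spectra, then a break for FLYA and manual verification, and then the R1 and R1rho series.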